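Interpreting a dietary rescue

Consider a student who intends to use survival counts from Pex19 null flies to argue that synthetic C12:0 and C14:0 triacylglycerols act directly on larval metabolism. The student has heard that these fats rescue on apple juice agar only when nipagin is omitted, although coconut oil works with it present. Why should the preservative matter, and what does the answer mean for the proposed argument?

The effect is established, but its cause is not. On standard plates, the synthetic preparations slightly depress survival even in healthy flies, perhaps because of impurities or the fats themselves. That burden might combine with mitochondrial stress from nipagin and offset the benefit to mutants. Alternatively, yeast or other microbes freed from the antifungal might convert the fats into products that are more readily absorbed or less harmful.

The second possibility matters for the student's argument, because the substance helping the larva could differ from the substance supplied. Survival counts alone cannot demonstrate direct action.

The practical method holds under either explanation. Feed the fats in fresh yeast paste, initially at 5%, over fresh nipagin-free agar, and record microbial growth. On the same medium, rear unsupplemented mutants for a baseline, oil-fed mutants as a positive control, and healthy flies on every diet to disclose harm.

The student should omit nipagin, describe improved survival as dietary rescue on that medium, and leave direct action out of the claim.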